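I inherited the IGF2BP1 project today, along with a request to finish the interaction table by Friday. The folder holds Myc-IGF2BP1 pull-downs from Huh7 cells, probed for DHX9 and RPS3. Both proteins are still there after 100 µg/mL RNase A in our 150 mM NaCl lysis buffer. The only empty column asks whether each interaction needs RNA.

I can't enter "no" yet, because a tightly packed particle might have hidden its RNA at that salt concentration. I don't know how common that is, so I'll test it. I'll repeat the same digest at 150, 450 and 600 mM NaCl to try loosening the particles, giving each its own enzyme-free control. Then I'll divide partner/bait with RNase by partner/bait without it. A drop confined to high salt means a protected RNA bridge, provided the control keeps the partner. Only persistence throughout earns "probably protein-mediated" in my table.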